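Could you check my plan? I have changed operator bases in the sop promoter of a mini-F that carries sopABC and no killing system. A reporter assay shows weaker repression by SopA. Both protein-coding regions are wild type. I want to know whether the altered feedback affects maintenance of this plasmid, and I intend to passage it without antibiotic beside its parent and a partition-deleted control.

Go ahead as planned. Keeping partition genes beside their centromere can conceal weakened proteins, which is when supplying them from another plasmid helps. Your proteins are wild type, however, and that assay would bypass the autoregulation you want to test.

Measure the plasmid-bearing fraction F initially and after n generations, sampling early if loss is fast. Calculate L = 1 − (Fₙ/F₀)^(1/n) and compare it with both controls. Check Sop protein levels and copy number too. If loss matches the parent, conclude that this plasmid tolerates the altered feedback under your conditions.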